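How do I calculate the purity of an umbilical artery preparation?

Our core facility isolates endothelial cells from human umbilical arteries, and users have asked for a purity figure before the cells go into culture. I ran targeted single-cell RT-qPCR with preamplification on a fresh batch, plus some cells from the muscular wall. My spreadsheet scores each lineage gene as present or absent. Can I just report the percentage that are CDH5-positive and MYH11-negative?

You could score a good batch near zero that way. Fresh arterial endothelium may carry faint MYH11 throughout, although the evidence is slight and comes from mouse aorta. Return to the Ct values and compare your candidates with the wall's muscle cells. If faint signal is widespread and clearly separated, place a boundary in the gap, starting halfway between the medians. Count CDH5-positive cells on the weaker side, including those without MYH11, and report ambiguous cells separately. Support the count with endothelial ADGRF5 and ADGRL4 and low muscle LGR6 and MRGPRF, checking that these distinguish your human cells.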